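Have you noticed how often a precise tool hits two targets?

Cell biologists disable lipid binding in the scaffold protein TKS5 with a pair of substitutions, and it stops reaching endosomes. Lipids look essential, yet most of the effect comes from one substitution severing its association with a membrane protein.

Microbiologists prevent phosphorylation by turning tyrosines into phenylalanines. In one bacterial kinase's tail, this imitates phosphorylation instead, probably because it also destroys a contact between subunits. In each case, the altered part had a second job. That brings me to your project.

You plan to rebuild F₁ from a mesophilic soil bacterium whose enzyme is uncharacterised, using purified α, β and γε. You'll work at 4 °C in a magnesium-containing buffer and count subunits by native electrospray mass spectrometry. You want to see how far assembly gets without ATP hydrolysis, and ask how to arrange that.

You too must disable one job of a part that has two, and may lose both. Your nucleotide site performs hydrolysis and also helps join subunits. If your blocking method weakens the joint, you'll underestimate what assembles without turnover.

In one bacterial F₁, the choice of nucleotide matters in just this way. AMP-PNP gets no further than α₂β₂γε, but ADP and ATPγS give α₃β₃γε, probably because the third pair is the least forgiving. Experience elsewhere is mixed, so for your organism this is only a suspicion.

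To settle it, try all three alongside ATP and a nucleotide-free control. Mix the subunits at 3:3:1 for an hour with 2 mM each of nucleotide and MgCl₂. These concentrations can suppress and broaden electrospray peaks, but dilution can dissociate the complexes, so first find conditions where the ATP sample shows full rings, and confirm absences by size exclusion with both additives present. Look for the third pair with every ligand, even when dimers form beautifully.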